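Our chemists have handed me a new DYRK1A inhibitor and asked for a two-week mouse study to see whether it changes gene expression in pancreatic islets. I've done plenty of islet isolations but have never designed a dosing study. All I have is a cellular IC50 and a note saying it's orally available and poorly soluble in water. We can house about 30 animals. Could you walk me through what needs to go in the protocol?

I'd run a small tolerability and exposure pilot first, because a cellular IC50 can't tell you the dose. Ask the chemists for any mouse pharmacokinetics, plasma protein binding and selectivity data, particularly against DYRK1B, CLKs and GSK3.

The protocol, with ethical approval, should cover these points:

- Formulation. Start with a uniform suspension in 0.5% methylcellulose with 0.1% Tween 80, gavaged at 10 mL/kg. Confirm stability and stir while dosing. If exposure is poor, try 20% hydroxypropyl-beta-cyclodextrin.
- Pilot. Give two mice each 10, 30 or 100 mg/kg daily for five days, escalating only as tolerated. Take tail microsamples at about 0.5, 2, 8 and 24 hours for LC-MS. Aim for unbound concentrations above the IC50 for much of the day, dosing twice daily if clearance is fast.
- Main groups. Use six mice each for vehicle, the highest well-tolerated dose and a third of that. C57BL/6J mice of one sex, aged 8 to 12 weeks, keep variation down. Randomize by weight and use several cages per group.
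- Early groups. Cull another three vehicle and three top-dose mice after the first dose. Kinase inhibition can fade or transcripts rebound despite daily dosing, so day 14 alone may reflect adaptation. Whether that happens with your compound needs checking.
- Monitoring. Weigh daily, check glucose twice weekly and define humane endpoints, such as 15% weight loss or persistent hunching.
- Collection. Cull at a fixed interval after the last dose, say two to four hours, and save plasma. Balance groups across isolation days and lyse islets immediately, since overnight culture can erase the response.
- Readout. Treat each mouse as one replicate. Use RNA-seq for discovery, or qPCR for Mki67, Top2a, Ccna2, Ins1, Ins2 and Mafa, with Cpa1 to flag acinar contamination. At both harvests, save islet protein to compare phosphorylation of a validated DYRK1A substrate with vehicle. Without that, report day 14 changes as responses to prolonged exposure.

If compound is scarce or the pilot shows marginal exposure, use just vehicle and one dose. Proliferation may peak within the first week, so consider BrdU in the drinking water and fixing pancreata from two mice per two-week group for a qualitative check. Allow about 250 mg of compound for a top dose of 30 mg/kg, including the pilot, or 700 mg for 100 mg/kg.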